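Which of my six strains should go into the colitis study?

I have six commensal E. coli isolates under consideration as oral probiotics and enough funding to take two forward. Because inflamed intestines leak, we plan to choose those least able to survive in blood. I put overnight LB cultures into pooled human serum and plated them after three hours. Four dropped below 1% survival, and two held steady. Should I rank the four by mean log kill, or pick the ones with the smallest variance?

Best answer: Hold off on either ranking, because your shortlist could change with the growth medium. An E. coli that serum kills after LB can multiply in serum after glucose minimal medium. The shift differs among strains, so you cannot correct your existing numbers. Cells taken straight from mouse feces appear to behave more like minimal-medium cells, although the evidence for this is narrow.

Build the ranking as follows.

1. Grow the isolates, plus sensitive and resistant controls, in both LB and M9 salts containing 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Wash the starters and dilute them 1:100. Leave out iron, yeast extract and casamino acids, and supply only what a strain requires.
2. Incubate for 16–24 hours at 37°C, matching growth phase from growth curves.
3. Wash twice in PBS and adjust to roughly 10⁶ CFU/mL in PBS with calcium and magnesium. Each strain and medium needs its own OD calibration. Skip any recovery in broth.
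4. Promptly add one volume of cells to nine of serum, using normal and heat-inactivated portions of one pool. Plate at zero, one and three hours.
5. Compute F = CFU(t)/CFU(0), keeping values above one, since these mean replication. Complement's contribution is log₁₀(F inactivated/F normal).
6. Repeat on other days and check the controls in both media.

Now give each isolate its highest F in normal serum across conditions, and favor those for which even that value is well below one.

Before spending the colitis budget, try to confirm the finalists, especially any whose two media disagree. Colonize germ-free mice with one isolate each for five days, suspend fresh feces, spin out the debris slowly, then wash and assay the bacteria without culturing them. Growth in serum is a reason to demote a candidate, though it does not prove that it would leave the gut or cause disease.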